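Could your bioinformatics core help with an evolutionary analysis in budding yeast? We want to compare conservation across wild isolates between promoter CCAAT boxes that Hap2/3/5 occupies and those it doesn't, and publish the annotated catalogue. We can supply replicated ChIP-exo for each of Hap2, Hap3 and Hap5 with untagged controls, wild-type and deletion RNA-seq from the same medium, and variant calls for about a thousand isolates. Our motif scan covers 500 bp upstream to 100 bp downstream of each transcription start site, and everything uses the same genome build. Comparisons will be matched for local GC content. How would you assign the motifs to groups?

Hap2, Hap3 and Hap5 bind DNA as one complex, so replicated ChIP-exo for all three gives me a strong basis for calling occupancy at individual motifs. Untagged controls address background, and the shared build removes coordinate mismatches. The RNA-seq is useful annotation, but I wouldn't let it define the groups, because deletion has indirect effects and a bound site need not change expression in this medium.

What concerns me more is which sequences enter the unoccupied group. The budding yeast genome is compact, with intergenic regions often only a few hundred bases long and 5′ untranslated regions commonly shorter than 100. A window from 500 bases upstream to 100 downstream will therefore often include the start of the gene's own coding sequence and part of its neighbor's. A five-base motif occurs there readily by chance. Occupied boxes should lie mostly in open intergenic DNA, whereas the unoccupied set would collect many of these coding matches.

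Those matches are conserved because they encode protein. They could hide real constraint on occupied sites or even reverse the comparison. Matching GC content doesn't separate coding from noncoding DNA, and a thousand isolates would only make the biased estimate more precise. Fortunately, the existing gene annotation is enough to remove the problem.

Bound boxes could enter the unoccupied group too, if the assay fails to see them. Nothing supplied measures its sensitivity, and the three subunit maps all rely on crosslinking and antibody access to one complex. Whether the loss is trivial or serious cannot be settled from the design. Experimental evidence, though not extensive, shows that ChIP-exo can miss many occupied Hap2/3/5 boxes, concentrated between about 200 bases upstream and 100 downstream of the start site, and that their genes can depend on the complex as often as those with peaks. Such boxes would be mislabeled in print and could dilute the conservation contrast.

I would call noncoding boxes with reproducible, motif-centered enrichment occupied, and hold peakless boxes as unresolved if they fall in that window or belong to a gene downregulated in the deletion. Borderline signals would join them. The GC-matched test would compare occupied boxes with the remaining ones, described as lacking evidence of binding. Alongside the catalogue, I would report how many sites established without ChIP these peaks recover, which would expose the problem here.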